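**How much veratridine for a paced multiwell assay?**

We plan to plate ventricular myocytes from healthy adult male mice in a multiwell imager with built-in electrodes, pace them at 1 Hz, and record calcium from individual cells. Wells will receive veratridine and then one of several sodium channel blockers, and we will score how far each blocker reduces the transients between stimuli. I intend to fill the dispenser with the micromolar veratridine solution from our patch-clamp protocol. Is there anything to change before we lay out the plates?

**Best answer**

Yes, start at 20 nmol/L. In intact ventricular myocytes from healthy adult male mice paced at 1 Hz, that is enough to trigger unpaced calcium transients within minutes, and sodium channel blockers reduce them. Higher doses appear to cause irreversible calcium overload and hypercontracture, so you could fill a plate with cells that even a good blocker cannot rescue.

Your patch-clamp dose was chosen for measuring current with the voltage controlled and the cytoplasm exchanging with the pipette. A beating cell can stay depolarized longer and accumulate sodium, which may explain why it needs so little.

The dose at which overload begins isn't established, so if you still want the stronger solution, give it a small check first. Using the same isolations, expose a few cells in separate wells to vehicle, 20 nmol/L or your planned dose. Pace them for as long as the full assay will take, including the wait before the last well is read. Count both unpaced peaks and hypercontracted cells. Then load the dispenser with a dose that keeps events above vehicle while the cells survive.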